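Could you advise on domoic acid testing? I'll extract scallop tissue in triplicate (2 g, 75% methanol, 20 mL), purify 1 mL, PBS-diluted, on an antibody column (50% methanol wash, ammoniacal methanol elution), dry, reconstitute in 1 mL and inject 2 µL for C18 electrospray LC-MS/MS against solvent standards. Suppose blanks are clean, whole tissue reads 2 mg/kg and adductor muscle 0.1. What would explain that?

I'll start with what reaches the instrument. Two grams in 20 mL means that each 1 mL aliquot represents about 0.1 g of tissue. Whole tissue at 2 mg/kg therefore gives roughly 200 ng in the final millilitre, and adductor at 0.1 mg/kg gives 10 ng. The injections contain about 400 and 20 pg, both plausible for a sensitive LC-MS/MS method, provided the standards cover 10 ng/mL.

Could solvent calibration create the difference through ion suppression? Muscle would have to lose about 95% of its signal relative to whole tissue. After antibody cleanup, a methanol wash and only a 2 µL injection, I find that very unlikely, particularly as adductor is the cleaner matrix.

What about losses on the column? Too much methanol during loading can weaken binding, but the PBS dilution addresses that, and both extracts receive the same treatment. Exceeding the column's capacity would lower the higher result, shrinking the contrast. I'd compare the rated capacity with 200 ng, and a routine spike would establish absolute recovery, but neither kind of loss plausibly creates a twentyfold gap.

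That leaves the animal itself. Scallops acquire domoic acid by feeding on Pseudo-nitzschia and retain most of it in the digestive gland, with very little in the adductor. If that gland is roughly a tenth of the soft tissue mass, around 20 mg/kg there would account for the whole-tissue result.

I'd read this as real tissue partitioning, with the viscera supplying most of the domoic acid in the whole homogenate. Both measured values are below the usual regulatory limit of 20 mg/kg. Analysing the digestive gland separately, with extra dilution before the column, would confirm the location if you need it.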